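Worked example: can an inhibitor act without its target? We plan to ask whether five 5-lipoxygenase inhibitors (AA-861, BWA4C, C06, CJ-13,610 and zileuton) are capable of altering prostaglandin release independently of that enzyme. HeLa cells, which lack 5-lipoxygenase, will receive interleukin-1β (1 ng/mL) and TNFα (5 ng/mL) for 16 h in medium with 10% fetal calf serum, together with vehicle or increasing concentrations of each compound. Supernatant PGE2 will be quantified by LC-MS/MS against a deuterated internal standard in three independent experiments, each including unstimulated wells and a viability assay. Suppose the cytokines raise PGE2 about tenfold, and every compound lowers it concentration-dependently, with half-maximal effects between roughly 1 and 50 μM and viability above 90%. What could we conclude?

We could conclude that all five inhibitors are capable of reducing cytokine-stimulated PGE2 release independently of 5-lipoxygenase, at the concentrations tested.

The reasoning rests on the absence of the target. A compound cannot act by inhibiting an enzyme that the cells do not have, so its effect must arise elsewhere. The tenfold stimulation gives ample range for measuring a decrease, and concentration dependence across three experiments supports a real pharmacological effect. Viability above 90% means that cell death is far too slight to explain a halving of PGE2. LC-MS/MS identifies the product specifically, while the deuterated standard corrects for extraction losses and any ion suppression by the compounds.

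Could the effect be a peculiarity of HeLa cells? That would matter if we were claiming the same response or potency in every tissue. Our question, however, is whether these compounds can act without their target, and one cell system lacking that target is enough to answer it. Even if an unusual feature of HeLa cells made them especially sensitive, the effect would still be independent of 5-lipoxygenase. The choice of line therefore leaves the conclusion intact.

Supernatant PGE2 reflects arachidonic acid release, the induction and activity of COX-2 and PGE synthase, and export from the cell. The compounds could act at any of these steps, and they need not all act at the same one. Their half-maximal values of roughly 1 to 50 μM describe potency against the overall process in medium containing 10% serum.

The practical lesson is that a fall in prostaglandin release after treatment with one of these inhibitors at such concentrations cannot, by itself, be taken as evidence that 5-lipoxygenase is involved.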